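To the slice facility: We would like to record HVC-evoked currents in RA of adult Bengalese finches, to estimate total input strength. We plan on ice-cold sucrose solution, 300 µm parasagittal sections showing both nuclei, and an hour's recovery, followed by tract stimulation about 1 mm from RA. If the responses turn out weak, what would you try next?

Your sections are chosen to show the two ends of a pathway, whereas the measurement depends on the route between them. A bundle can bow sideways between aligned endpoints, and the blade removes whatever bows beyond the section's faces. If HVC axons do this in your birds, both nuclei could look excellent while you substantially underestimate the connection.

In zebra finches, straight parasagittal slices appear to lose HVC inputs that an oblique cut retains, probably for this reason. The evidence is limited, and the angle used there may not suit Bengalese finches, so this is a suspicion to test.

We would therefore try a different mounting first. Send a few pilot birds, and we will cut one hemisphere of each flat. The other will go medial face down on a 26° ramp, dorsal edge downhill, as for zebra finches. Keep thickness, solutions and electrode distance identical, and measure both the single-fiber current and the maximal current, which should not grow when you triple the stimulus. A better plane should raise the maximum while leaving single-fiber size about the same. If it doesn't, we will check the tilt direction and try angles on either side, then adopt whichever plane gives the largest maximal currents.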